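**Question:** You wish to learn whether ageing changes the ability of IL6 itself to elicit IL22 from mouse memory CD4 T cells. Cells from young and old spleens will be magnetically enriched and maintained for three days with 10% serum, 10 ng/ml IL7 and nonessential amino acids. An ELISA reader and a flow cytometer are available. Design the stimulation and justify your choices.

**Model answer:** The cells will arrive at the assay already receiving a biological signal. If such a signal strengthens the response under study, supplying it equally does not cancel it, because untreated controls capture only its independent effect. Groups may also differ in their sensitivity to it.

Carrying IL7 into this assay could therefore inflate both responses unequally, and an age difference in IL7 sensitivity would be misread as a difference in IL6 action. IL7 can synergize with IL6 while eliciting little IL22 alone, although extending this from one lymphoma line to memory cells is a hypothesis.

I would wash each mouse's cells thoroughly and divide them between zero and 10 ng/ml IL7. Each portion would receive IL6 at 0, 1, 10 and 50 ng/ml, or a positive control, all diluted in IL7-free medium. After 24 hours I would assay IL22 and obtain absolute viable counts by cytometry, because old and young cells may tolerate withdrawal differently. Having confirmed that deprived cells still answer the positive control, I would compare ages using the IL6-induced increase per viable cell without IL7, and report any further increase with IL7 separately.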